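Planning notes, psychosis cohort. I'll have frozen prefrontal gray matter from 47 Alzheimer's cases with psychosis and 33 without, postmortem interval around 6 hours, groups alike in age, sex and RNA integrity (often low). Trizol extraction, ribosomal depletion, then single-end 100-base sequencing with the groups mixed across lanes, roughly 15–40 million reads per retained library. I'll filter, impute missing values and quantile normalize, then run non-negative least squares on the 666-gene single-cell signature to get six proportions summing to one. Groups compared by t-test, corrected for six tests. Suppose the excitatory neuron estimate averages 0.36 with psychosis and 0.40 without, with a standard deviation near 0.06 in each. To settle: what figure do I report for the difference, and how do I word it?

I'll start with the arithmetic. The difference is 0.04, and its standard error is 0.06 times the square root of (1/47 + 1/33), or about 0.0136. That gives t of about 2.9 on 78 degrees of freedom and p of about 0.004, or 0.026 after Bonferroni correction for six tests.

Could shallow libraries produce this by missing neuronal markers? They would have to be concentrated in the psychosis group and lose a good part of the signature. At 15–40 million reads, with hundreds of markers and an abundant cell type, counting noise should be small. The groups are also mixed across lanes and alike in RNA integrity, so I don't see a plausible four-point bias from depth.

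What the fraction measures matters more for my wording. Bulk tissue pools RNA, and excitatory neurons contain considerably more per cell than most glia. Without calibration for that, the estimate is closer to a share of the expression signal than a share of cells. The six values also sum to one, so more glial RNA lowers the neuronal fraction, as could reduced marker expression in surviving neurons. Either could plausibly account for four points in Alzheimer's cortex. The group comparison holds, but I can't translate it into "10% fewer neurons" without stereological counts.

I'll report an absolute difference of 4 percentage points and write: "The excitatory neuron fraction estimated by deconvolution of bulk RNA was lower in cases with psychosis than in those without (0.36 versus 0.40; difference −0.040, unadjusted 95% CI −0.067 to −0.013; t(78) = −2.9; Bonferroni-adjusted p ≈ 0.03), a 10% relative reduction in the estimate." I'll describe this as a smaller relative excitatory neuron contribution to the tissue's RNA, consistent with greater neuronal loss or dysfunction.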